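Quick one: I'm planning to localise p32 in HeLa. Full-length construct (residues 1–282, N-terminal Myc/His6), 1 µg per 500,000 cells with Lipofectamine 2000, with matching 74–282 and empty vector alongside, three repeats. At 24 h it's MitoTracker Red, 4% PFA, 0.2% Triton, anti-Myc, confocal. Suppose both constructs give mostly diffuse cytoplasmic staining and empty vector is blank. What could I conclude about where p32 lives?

Let's follow one p32 molecule off the ribosome. Normally its first residues form a positively charged, amphipathic presequence. Within minutes, mitochondrial receptors recognise it, the membrane potential draws it inward, and processing in the matrix leaves the mature protein, residues 74–282.

Now we put Myc/His6 in front. Our molecule leads with an acidic tag, which is likely to hinder import. It lingers in the cytosol, folds and accumulates over 24 hours, just like the 74–282 protein, which has no presequence at all. If it does get imported, cleavage removes the tag along with the presequence, and our antibody loses sight of it. So when we fix, anti-Myc preferentially shows us molecules that never completed the journey. Even a stranded minority could supply nearly all the signal.

Could overexpression also saturate import? It might in the brightest cells, but we don't need that to explain the result, and using less DNA would not cure the tag problem. The blank empty vector only tells us that the staining depends on our constructs.

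We therefore couldn't conclude that native p32 is cytoplasmic, or that residues 1–73 are irrelevant to targeting. Its likeliest main home remains the mitochondrial matrix. We should move the tag to the C-terminus of both constructs and stain endogenous p32 in untransfected cells. We would expect endogenous and full-length p32 to overlap MitoTracker while 74–282 stays diffuse, and a blot should show the full-length product trimmed to mature size.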